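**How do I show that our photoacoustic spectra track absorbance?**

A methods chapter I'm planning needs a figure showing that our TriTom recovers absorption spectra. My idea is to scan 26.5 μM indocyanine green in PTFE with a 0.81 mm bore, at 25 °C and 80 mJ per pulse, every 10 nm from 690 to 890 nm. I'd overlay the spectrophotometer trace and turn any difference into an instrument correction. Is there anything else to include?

**Best answer**

Include two sulfate standards, and don't derive a correction from the dye. Under your conditions, indocyanine green (ICG) comes out roughly 20 nm redder than its spectrophotometer trace. Its two bands are more evenly matched, and its relative amplitude differs from what absorbance predicts. This happens on a properly working scanner, so your correction would distort other samples' spectra.

Start with four identical lengths of tubing. Use one for ICG, one for 99.2 mM copper sulfate, one for nickel sulfate and one for water. Match the three absorbers to a peak optical density of 1 per centimeter, save their cuvette spectra as A(λ), and image all four tubes in one scan.

Next, look at the tubes end on. The sulfates give fairly uniform discs, whereas ICG gives a ring, most likely because it sticks to PTFE. Shape alone can't validate a spectrum, so carry on whatever you see.

Segment each tube, subtract the background and call its mean S(λ). Then work out:

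P(λ) = S(λ) × A_copper(λ) / S_copper(λ)

The decisive plot is nickel's P against nickel's A. Copper's agreement is built into the equation, but nickel's has to come from a sound measurement. When nickel agrees and ICG doesn't, the change is specific to the dye sample. That still leaves open whether the tube or the dye itself is responsible.

To follow up a ring and shift, rinse the ICG tube with water and image it again for leftover dye. The first thing to try after that is different tubing, and the second is fresh dye with weaker pulses, though neither is known to cure it.

For the chapter, once nickel matches, use its overlay as your evidence, retain the existing calibration, and keep the mismatched ICG curve out of your corrections and references.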